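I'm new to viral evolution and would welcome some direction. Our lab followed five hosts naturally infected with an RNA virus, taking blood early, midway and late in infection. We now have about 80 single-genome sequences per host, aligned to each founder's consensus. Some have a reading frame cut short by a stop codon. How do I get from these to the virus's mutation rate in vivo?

Begin by looking for APOBEC3-type G-to-A changes at tryptophan codons. Editing hits the same sites repeatedly, so any such hotspots need their own estimate, with matches combined only when there is evidence of inheritance.

For everything else, make one list per host covering the whole infection, and enter each stop's position and substitution only once. Stops are not always lethal, and counting their inherited copies exaggerates the rate. With N entries overall, calculate μ = 3N/T. Here T is the number of possible stop-creating substitutions at those sites, added up over every genome sequenced.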